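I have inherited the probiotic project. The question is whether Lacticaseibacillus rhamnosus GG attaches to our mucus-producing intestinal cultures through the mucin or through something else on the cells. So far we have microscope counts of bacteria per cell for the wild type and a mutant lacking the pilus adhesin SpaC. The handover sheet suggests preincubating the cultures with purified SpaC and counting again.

Before using SpaC, I need to ask whether it sticks to itself. It can, and these pili contribute to aggregation and biofilm. SpaC sitting on mucin could therefore give incoming pili a new foothold, and I might read a steady count as proof that mucin is irrelevant. A buffer without added zinc would not settle that worry.

My priority is to find an unrelated mucin-binding protein that competes with SpaC on purified mucin and does not capture these bacteria. I will run it beside buffer, SpaC and a nonbinding relative of the blocker. I will try each protein at 6 µM for 40 minutes at room temperature, wash, and allow bacteria an hour at 37 °C. The mutant supplies the background.

On coded slides from three independent cultures, I will score at least ten cells per condition for both numbers and clumped fraction. Specific inhibition by the unrelated protein would support mucin involvement. Steady numbers with fresh clumps after SpaC would only suggest bridging, which I can test by offering both strains a SpaC-coated surface.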